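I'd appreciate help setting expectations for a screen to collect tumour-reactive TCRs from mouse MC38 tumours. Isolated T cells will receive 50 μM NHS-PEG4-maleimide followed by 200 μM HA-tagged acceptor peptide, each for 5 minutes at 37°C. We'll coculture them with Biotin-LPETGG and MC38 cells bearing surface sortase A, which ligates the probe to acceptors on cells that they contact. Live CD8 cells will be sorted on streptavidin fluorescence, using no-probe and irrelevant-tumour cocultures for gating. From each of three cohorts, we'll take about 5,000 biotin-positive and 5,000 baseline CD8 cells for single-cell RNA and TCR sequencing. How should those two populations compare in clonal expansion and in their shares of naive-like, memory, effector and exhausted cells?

Expect the biotin-positive cells to be more clonally expanded, with lower diversity and more cells belonging to a few large clonotypes. They should contain larger shares of exhausted and activated effector cells, far fewer naive-like cells and generally fewer resting memory cells. The dominant TCR sequences will mostly differ between cohorts, but the pattern should recur.

Labelling favours sustained contact through antigen recognition, and repeated recognition within the tumour is also what drives expansion and exhaustion. The baseline contains those same clones diluted by bystanders, so the populations will overlap, especially if the infiltrate is already largely tumour-reactive.

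Could uneven acceptor coating produce this pattern? NHS esters react with amines that are plentiful on every subset. Larger activated cells might carry roughly twice as much peptide, but at a similar surface density, and transfer still requires contact with sortase. Any coating advantage would also apply in the irrelevant-tumour coculture that sets your gate, so it is unlikely to alter the comparison. Prioritise expanded clonotypes that are enriched over baseline.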